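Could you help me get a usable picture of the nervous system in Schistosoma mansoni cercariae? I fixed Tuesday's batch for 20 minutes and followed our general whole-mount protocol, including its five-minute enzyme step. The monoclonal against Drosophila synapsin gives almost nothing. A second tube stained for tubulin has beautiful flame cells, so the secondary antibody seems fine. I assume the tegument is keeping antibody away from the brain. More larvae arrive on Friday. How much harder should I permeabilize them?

Leave the enzyme out on Friday. Assuming it is Proteinase K, it is the likeliest cause of your blank brains, because it impairs synapsin staining, probably by digesting the epitope. Even 5 minutes at 2 µg/mL often abolishes neural tubulin labeling while sparing flame cells, so your second tube offers no assurance about the nerves. More digestion is likely to make matters worse.

Start with fresh larvae, and make up PBSTx, which is PBS with 0.3% Triton X-100.

1. Mix the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, giving 4%. Fix for a full 2 hours.
2. Rinse in PBSTx, letting the animals settle or spinning them for a few seconds.
3. Permeabilize for 20 minutes in 1% SDS in PBS, with no protease. I would use room temperature, since cold SDS precipitates.
4. Rinse in PBSTx, then block for about 2 hours in PBSTx containing 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20.
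5. Leave them in your anti-synapsin overnight at 4 °C, and wash for more than 2 hours.
6. Add fluorescent secondary at 1:400–1:500 overnight at 4 °C. Wash, counterstain with DAPI, and mount.

Look for a cephalic neuropil surrounded by nuclei, longitudinal cords and commissures in the head, and two cords in the tail. If these are faint, substitute a peroxidase-conjugated secondary at 1:100 for 2 hours at room temperature, wash for 2 hours, and develop with fluorescein tyramide at 1:50. This reportedly improves signal-to-noise.

The evidence for the protocol is qualitative, and the separate contributions of longer fixation and SDS are unknown. You can check the enzyme's effect by digesting one spare aliquot from the same fixation and comparing its nerves at identical microscope settings. If you later add another marker, let the most sensitive target determine the preparation.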